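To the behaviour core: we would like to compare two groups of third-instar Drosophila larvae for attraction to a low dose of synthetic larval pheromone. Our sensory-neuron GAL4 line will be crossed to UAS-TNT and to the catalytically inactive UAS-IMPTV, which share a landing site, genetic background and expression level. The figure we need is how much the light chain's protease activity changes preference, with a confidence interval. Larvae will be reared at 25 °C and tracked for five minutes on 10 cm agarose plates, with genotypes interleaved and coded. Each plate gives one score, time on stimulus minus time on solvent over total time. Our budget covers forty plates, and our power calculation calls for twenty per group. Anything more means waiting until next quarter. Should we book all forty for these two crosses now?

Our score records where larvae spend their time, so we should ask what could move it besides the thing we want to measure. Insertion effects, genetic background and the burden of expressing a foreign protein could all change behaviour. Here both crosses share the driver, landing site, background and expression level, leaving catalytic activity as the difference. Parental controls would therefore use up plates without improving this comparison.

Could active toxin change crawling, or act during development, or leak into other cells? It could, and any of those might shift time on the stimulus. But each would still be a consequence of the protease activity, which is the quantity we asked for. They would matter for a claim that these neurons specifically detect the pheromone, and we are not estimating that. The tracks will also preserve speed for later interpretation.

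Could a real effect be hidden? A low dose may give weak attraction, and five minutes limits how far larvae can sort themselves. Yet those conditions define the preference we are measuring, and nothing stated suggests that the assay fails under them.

Suppose the inactive protein itself weakened attraction. We could not tell that from a weak stimulus, because neither group is free of the light chain, so we should not describe the IMPTV score as normal attraction. Our figure does not need normal attraction, though. Both groups make the protein at the same level in the same cells, so the burden of carrying it is present on both sides of the subtraction. The remaining difference is what protease activity adds, which is exactly what we set out to estimate.

The interval should also be trustworthy. Interleaving spreads drift across both genotypes, and coding guards against scoring bias. Larvae on one plate may influence each other, but we take one score per plate, so we are not inflating the sample size. A third group would leave about thirteen plates each, below the twenty our power calculation requires, to answer a question we have not asked.

We should book all forty now, twenty per cross, and report the TNT minus IMPTV difference in mean plate score with its 95% confidence interval. We can be confident that this design fits the question.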